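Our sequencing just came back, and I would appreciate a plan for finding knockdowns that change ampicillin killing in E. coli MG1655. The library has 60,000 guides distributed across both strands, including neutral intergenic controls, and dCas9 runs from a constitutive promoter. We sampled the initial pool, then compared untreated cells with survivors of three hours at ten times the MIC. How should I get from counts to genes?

Split the guides by strand first. Strong guides, which pair with the coding strand, will mostly have vanished for ribosomal genes, so relying on them hides hits. For essential genes that lost them, score template-strand guides separately as mild knockdowns, and never use these as controls.

Average log2(treated/untreated) frequencies per gene, then plot template-strand scores by function against your intergenic controls. I predict a collective ribosomal shift toward tolerance, because even slightly reduced translation can limit killing. Treat flat results as inconclusive, and check enrichment with absolute colony counts, since slow growth can imitate protection.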